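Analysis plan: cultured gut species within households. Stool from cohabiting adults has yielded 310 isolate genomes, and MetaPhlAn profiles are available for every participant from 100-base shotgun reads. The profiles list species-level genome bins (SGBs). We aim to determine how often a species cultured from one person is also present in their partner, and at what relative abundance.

Isolate labels will be verified before sharing is scored. Whole-genome similarity and marker detection can assign an entire bin differently despite a common database, which could make a shared species appear absent from both partners.

FastANI against the matching release's SGB centroids will supply provisional labels, requiring identity above 94% and aligned fraction above 30%. Because the collection is small, every genome will then be converted separately into simulated 100-base reads at tenfold coverage. These will be profiled with the MetaPhlAn version, database and settings used for participants.

We will tabulate provisional against profiler labels. Concordant labels will stand, bins consistently reported under another SGB will take that SGB, and mixed bins will be resolved per isolate. Genomes below the FastANI thresholds will receive their profiler label, and those unassigned by both tools will be excluded. No general disagreement rate is established, so we will report our own.

Both labels and the decision will be archived, and joins will preserve group suffixes. Sharing will be scored as unknown for isolates undetectable from their own reads.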